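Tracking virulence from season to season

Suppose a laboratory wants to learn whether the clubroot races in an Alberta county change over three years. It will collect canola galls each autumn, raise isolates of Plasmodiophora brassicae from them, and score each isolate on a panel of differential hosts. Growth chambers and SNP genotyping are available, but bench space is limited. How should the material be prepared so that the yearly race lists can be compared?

The customary route to a uniform isolate is to inoculate with one spore, but most such attempts can fail, leaving few isolates to represent a season. Testing whole galls instead risks scoring several races as one.

The contents of one host cell offer a practical alternative. With Alberta strains from fresh, chamber-grown canola galls, about nine attempts in ten establish. The isolates usually show about 1% mixed SNP calls or less, even from a parent above 90%.

First pass the field material through susceptible canola, harvest at five weeks, and save parental DNA. Digest the tissue with cellulase and pectolyase, pick intact spore-filled cells, and rinse each until no loose spores remain. Break each cell by vortexing with beads, apply it to its own pot of seedlings, and harvest five weeks later.

Screen every isolate at markers showing both alleles in its parent, and re-isolate the occasional mixture. Since one gall can yield different races, build each year's list from several verified isolates per gall.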